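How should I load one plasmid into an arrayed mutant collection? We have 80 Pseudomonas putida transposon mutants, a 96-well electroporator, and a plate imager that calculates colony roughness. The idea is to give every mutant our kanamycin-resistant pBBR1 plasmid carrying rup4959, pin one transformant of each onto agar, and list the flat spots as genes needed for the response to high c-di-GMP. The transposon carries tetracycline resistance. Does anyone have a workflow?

Keep the imager, but deliver the plasmid by triparental mating. Electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, whereas conjugation did not. A rearranged copy can confer resistance and pass colony PCR without making active cyclase. Your software would call that flat spot a hit.

1. Grow the recipients overnight at 30°C. Grow an E. coli plasmid donor and a pRK600 helper at 37°C, each culture with its antibiotics. Set up wild-type and empty-vector controls too.
2. Combine about 0.75 mL of each partner, pellet, rinse, and resuspend in 50 µL LB.
3. Spot onto a 0.45 µm filter on nonselective LB agar and leave overnight at 30°C.
4. Wash the cells into 10 mL M9 buffer. Plate dilutions on LB with 100 µg/mL nitrofurantoin to remove E. coli and 25 µg/mL kanamycin. Chloramphenicol is unsuitable because pRK600 confers resistance. Confirm that no parent grows alone.
5. Streak at least 50 exconjugants per mutant on selective LB and image after 48 hours at 30°C. Check subtle textures under a stereomicroscope. Record the proportion of each type and keep them all, since one spot cannot reveal a mixed population.

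Then test each flat candidate.

1. Recover its plasmid and compare it with your stock by restriction digestion or whole-plasmid sequencing.
2. Grow it without kanamycin, find sensitive colonies, and confirm plasmid loss by extraction.
3. Mate the plasmid back in and score another 50. Uniform wrinkling suggests the earlier plasmid was faulty, while continued flatness points to the chromosome.
4. Complement the disrupted gene before listing it.

The rearrangement evidence is qualitative and comes from one laboratory, so the number of false hits to expect is unknown. Digesting plasmids recovered after each delivery route would let you check locally. If your construct cannot be mobilized, electroporate and verify its structure in several independent clones.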